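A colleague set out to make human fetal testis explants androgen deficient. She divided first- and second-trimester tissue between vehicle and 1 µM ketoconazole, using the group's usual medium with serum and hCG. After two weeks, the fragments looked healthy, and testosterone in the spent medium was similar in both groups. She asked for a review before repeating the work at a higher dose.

Testosterone in spent medium reflects both how hard Leydig cells are driven and how much enzyme activity remains. Ketoconazole at 1 µM blocks synthesis only partly, so hCG may restore output and conceal the inhibition. Her first change should be to remove hCG. Even second-trimester controls secrete enough without it, whereas raising the drug to 10 µM risks disrupting the cords.

The repeat should run as follows.

1. Make gonadotropin-free MEMα containing 10% fetal bovine serum, 2 mM each of glutamine and pyruvate, and 1× insulin-transferrin-selenium, non-essential amino acids and penicillin/streptomycin.
2. Share each fetus's tissue between vehicle and 1 µM ketoconazole, both at 0.1% DMSO. Reserve 1 IU/mL hCG for a separate test of responsiveness.
3. Keep 1 mm³ pieces in 40 µL hanging drops for 14 days, collecting and replacing all medium every 48 hours. Combine each piece's collections, accepting that brief effects will be hidden.
4. Assay testosterone and androstenedione by LC-MS/MS. Percentage suppression is 100 × (1 − treated/same-fetus vehicle mean). Apply paired tests within age groups.
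5. Verify suppression at every age, expecting testosterone to drop by about two thirds in young tissue and a third or so in older tissue. If it is weak, pilot several doses while examining cords, cleaved PARP and BrdU.
6. Assay secreted INSL3, AMH and inhibin B, since normal staining can conceal altered function.
7. Test specificity with 1 µM flutamide, which should lower those hormones in first-trimester tissue while leaving testosterone unchanged.

Unchanged hormones in older tissue could reflect either lower sensitivity or milder suppression.

The evidence for masking is thin and varies between laboratories. She should check it by comparing vehicle and ketoconazole with and without hCG, and retain hCG only if she needs it and suppression survives.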